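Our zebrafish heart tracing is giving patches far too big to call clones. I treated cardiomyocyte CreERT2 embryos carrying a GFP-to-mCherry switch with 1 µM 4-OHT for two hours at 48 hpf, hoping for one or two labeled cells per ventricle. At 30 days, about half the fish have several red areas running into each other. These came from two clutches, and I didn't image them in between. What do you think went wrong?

My best bet is too much recombination, so neighboring clones have merged. With a strong cardiomyocyte driver, 1 µM for two hours can label many cells. I'd consider three causes, in this order:

- The dose was too high. Try 10, 30, 100 and 300 nM for 30 minutes alongside your original condition, then wash three times and move embryos to a fresh dish.
- The CreERT2 is leaky. Raise vehicle-only siblings to 30 days, since leak accumulates. If they have red patches, outcross to a single insertion or change drivers. With half the fish affected, check whether they share a clutch or parent.
- Some patches are real clones. Embryonic cardiomyocytes can produce large, irregular surface patches, and underlying trabeculae can make separate ones appear joined. Confocal stacks will separate the layers.

The quickest test is to image ventricles at 4 to 5 dpf, once mCherry has accumulated. Many red cells only in treated fish implicates dose, while red cells in controls means leak. Choose a dose that leaves most hearts unlabeled, then individually raise fish with one red cell or adjacent pair. Use single-use, light-protected 4-OHT aliquots so the titration stays reproducible.

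If sparse labeling remains unreliable, a multicolor reporter such as priZm distinguishes adjoining clones. Leave the merged patches from this batch out of clone size measurements.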